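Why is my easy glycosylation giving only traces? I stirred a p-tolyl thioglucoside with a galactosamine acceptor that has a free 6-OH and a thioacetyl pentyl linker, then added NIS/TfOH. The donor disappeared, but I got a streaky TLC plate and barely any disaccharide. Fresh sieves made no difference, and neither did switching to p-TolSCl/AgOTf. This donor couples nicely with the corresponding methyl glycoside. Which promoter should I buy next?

Results like these can arise when a sulfur-seeking promoter meets a donor and a thioester in the same flask. Your linker is far from the hydroxyl, but it is fully exposed to the reagent, and both of your promoters probably attack it. Change the order of addition before buying anything.

Dry the donor by itself over 4 Å sieves in dichloromethane (0.1 M), and cool to −78 °C. Add 3 equivalents of AgOTf in 1:1 ether/dichloromethane, followed five minutes later by 1.0 equivalent of p-TolSCl. Don't add extra, because you want the donor to consume all of it. **Wait until the color fades and TLC shows no donor.** Then run 0.9 equivalent of acceptor solution down the cold wall, warm to −20 °C over an hour, and quench with diisopropylethylamine once it has reacted.

This can bring a failed coupling up to roughly 70%. The mechanism is unproven and examples are few, so try a small batch, checking the product's mass and its S-acetyl singlet near 2.3 ppm.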